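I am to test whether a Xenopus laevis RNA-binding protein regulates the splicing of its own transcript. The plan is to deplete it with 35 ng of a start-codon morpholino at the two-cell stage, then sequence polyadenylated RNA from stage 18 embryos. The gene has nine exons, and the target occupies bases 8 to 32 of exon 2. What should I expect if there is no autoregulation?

My tool will be sitting on the very molecule whose processing I want to observe. Something meant to stop a finished product from being used can also attach during manufacture, and alter what gets made.

All 25 bases are available in the pre-mRNA, just inside an internal exon. If that exon drops out, I will see less protein together with a new isoform, which is exactly what autoregulation predicts. I could report a feedback loop that the morpholino had produced directly. So I can't assume unchanged splicing even if the protein has no such role.

A morpholino wholly within an internal exon can cause skipping, start codon or not, probably by getting in the splicing machinery's way. In human DMD, targets near an exon's 5′ end tend to do this more strongly, although that doesn't tell me what mine will do. Sliding it onto the junction could give intron retention instead, as about 12 paired bases can suffice.

Before ordering libraries, I'll run RT-PCR from exon 1 to exon 3 at 35 ng and stage 18, looking for both shorter and longer products, with intronic primers if the introns are long. I'll use DNase, omit reverse transcriptase from one reaction, compare control-injected siblings and sequence new bands. I'll accept autoregulation only if the change recurs with a non-overlapping blocker, preferably in exon 1 and well clear of its splice site.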